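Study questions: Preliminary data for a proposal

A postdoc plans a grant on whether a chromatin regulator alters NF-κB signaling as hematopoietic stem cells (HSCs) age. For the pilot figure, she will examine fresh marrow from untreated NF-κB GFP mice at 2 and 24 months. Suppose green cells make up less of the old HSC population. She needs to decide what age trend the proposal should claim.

1. Most people would first claim reduced signaling. Why is that unsafe?

In one NF-κB GFP line, aging HSCs are less often green although endogenous readouts, taken separately, strengthen.

2. Would inducibility and replating assays prove that chromatin silences the transgene?

No. They characterize the reporter, leaving silencing as one possibility.

3. What should she measure?

She should combine fresh HSC Il6 mRNA and surface IL-6R and TLR4 with phospho-p65 in stem and progenitor cells, then frame the grant around their shared trend.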